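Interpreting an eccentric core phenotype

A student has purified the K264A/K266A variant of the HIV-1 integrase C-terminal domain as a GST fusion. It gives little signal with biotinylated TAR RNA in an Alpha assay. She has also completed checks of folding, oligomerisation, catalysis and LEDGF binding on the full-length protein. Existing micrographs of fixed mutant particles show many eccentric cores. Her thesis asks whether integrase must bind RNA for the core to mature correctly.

Answering requires one more binding partner. The residues that contact RNA are also needed by the Rpt1 domain of host INI1/SMARCB1, and none of her checks reports on that interaction.

She should purify His-SUMO-INI1(183–304) and assay it in parallel with TAR, at subsaturating concentrations chosen from wild-type titrations. NaCl should be near 100 mM, since 500 mM weakens RNA binding while sparing INI1 binding. For each partner, retained binding is (mutant − background)/(wild type − background). W235F provides a reference that keeps both interactions, and W235E one that loses both.

An RNA-selective mutant must lose TAR binding while its INI1 binding remains comparable to wild type and W235F, within replicate variation. K264A/K266A should be expected to fail, because it impairs the two about equally, as does R269A/K273A. Its INI1 defect is documented only for the isolated domain, so she should confirm it by pull-down with full-length integrase.

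If both interactions are lost, her thesis can state that this surface matters for maturation. Naming RNA as the cause requires a separating mutation or independent evidence.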